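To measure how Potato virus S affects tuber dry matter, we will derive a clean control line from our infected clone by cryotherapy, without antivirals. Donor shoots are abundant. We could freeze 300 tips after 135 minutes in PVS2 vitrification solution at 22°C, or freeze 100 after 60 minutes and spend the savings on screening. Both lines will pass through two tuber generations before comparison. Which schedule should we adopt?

Review. Many readers will fear that lingering stress from freezing could distort dry matter, but two intervening tuber generations should dispose of that.

The choice turns instead on whether more survivors means more chances of success. Where a procedure purifies by killing, generous survival may simply mean that the contaminated material has escaped too, and screening cannot find what was never produced. At 60 minutes, the solution probably protects infected cells bordering the meristem as well as the clean ones within it. The second schedule would give about fifty plants, quite possibly all infected, and the dry matter experiment would have no control.

I support the first. To remove virus S by cryotherapy alone, exposure should go far beyond what is best for regrowth, until just 3–5% of frozen tips form shoots. This could not be deduced from the argument above, which would equally recommend a very brief exposure. Brief exposure, however, reduces regrowth without curing, and even 90–120 minutes leaves the virus behind. So does 135 minutes if the freezing is omitted.

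The long treatment rests on very few clean plants, so the proposal should include a pilot at 120, 135 and 150 minutes. Score organized shoots, since many living tips never produce one, and adopt the time that leaves a few percent. Keep the batch at 300, which might yield about five clean plants. Accept a plant as the control only after a negative RT-qPCR at three months and another following three months in the greenhouse.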